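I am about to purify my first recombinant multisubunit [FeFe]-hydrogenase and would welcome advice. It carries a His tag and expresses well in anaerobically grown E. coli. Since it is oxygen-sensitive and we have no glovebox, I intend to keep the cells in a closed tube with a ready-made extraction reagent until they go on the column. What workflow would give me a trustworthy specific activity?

Oxygen is a poor reason to choose that reagent. Detergent-based extraction can cost well over nine-tenths of the activity while the protein still purifies. I would sonicate, using nitrogen-saturated solutions and flushing cells and lysate with argon.

For each litre of culture, use 10 mL of 50 mM Tris-HCl (pH 7.5) with 150 mM NaCl, 25 mM imidazole and 1 mM DTT. Include lysozyme, DNase I and, if the complex carries flavin, 2 mM FMN. Treat these additives as part of the method. Run the submerged probe at around 20% amplitude, switching on and off every 5 seconds, until protein release is complete. Hold the sample below 10 °C, spin it cold in sealed tubes and load the column promptly.

Measure hydrogen-dependent benzyl viologen reduction per milligram in the lysate and the purified fraction. If your resin withstands dithionite, try buffers with and without a fresh addition, since some hydrogenases reportedly keep better with it.

My preference rests on one complex, and certain single-subunit enzymes tolerate detergent. Lysing half a pellet each way with the same additives will tell you about yours.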